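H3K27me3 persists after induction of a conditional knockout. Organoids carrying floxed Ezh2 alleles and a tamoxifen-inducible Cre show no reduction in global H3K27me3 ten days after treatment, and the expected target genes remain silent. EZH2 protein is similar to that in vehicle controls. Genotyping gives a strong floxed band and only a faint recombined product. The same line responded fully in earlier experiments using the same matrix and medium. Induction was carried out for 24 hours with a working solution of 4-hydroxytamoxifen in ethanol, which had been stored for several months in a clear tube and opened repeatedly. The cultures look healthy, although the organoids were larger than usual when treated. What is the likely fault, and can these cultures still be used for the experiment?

The likely fault is degraded 4-hydroxytamoxifen. It is light sensitive and loses potency in stored solutions, and the strong floxed band shows that most cells never recombined, which explains the unchanged EZH2, H3K27me3 and target genes. Large organoids may have contributed by limiting exposure. Loss of CreER expression is less likely.

The cultures cannot serve as knockouts now, but they can be induced again. For definitive or timing-sensitive experiments, use the vehicle-treated cultures or an earlier vial, since a few treated cells have a ten-day head start.

- Dissolve fresh powder, preferably the Z isomer, at 5 to 10 mM in ethanol. Store single-use aliquots in the dark at −20 °C or below.
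- Dissociate to small fragments and treat with 0.5 to 1 µM for 48 hours, refreshing after 24 hours. Include vehicle controls.
- Treat a well of intact organoids alongside. If both recombine, the old solution was responsible, whereas recombination only in fragments points to size.
- Genotype three to four days after starting, and continue only if the floxed band is nearly gone. Confirm EZH2 and H3K27me3 loss at seven to ten days, as the mark declines with cell division.

If fresh drug fails on fragments too, check CreER expression and thaw an earlier passage. After successful deletion, genotype again at harvest, because unrecombined cells can overtake the culture.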